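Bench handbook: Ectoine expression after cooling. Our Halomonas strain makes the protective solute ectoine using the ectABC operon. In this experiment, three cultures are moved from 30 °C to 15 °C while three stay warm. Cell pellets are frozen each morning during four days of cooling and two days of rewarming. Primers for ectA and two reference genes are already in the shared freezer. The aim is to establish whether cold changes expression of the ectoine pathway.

1. Order ectB and ectC primers too, because genes sharing an operon can respond differently, even oppositely.
2. Assay all three genes on every day, since their timing may differ.
3. Calculate each gene's log2 fold change as warm ΔCq minus cold ΔCq, where ΔCq is target minus mean reference Cq, assuming near-perfect efficiency. Pooling genes could hide opposing changes.
4. Measure ectoine per cell from the same harvests to learn which transcripts follow it.
5. Describe a pathway response only when all three agree, because unchanged ectA leaves the other two unknown.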